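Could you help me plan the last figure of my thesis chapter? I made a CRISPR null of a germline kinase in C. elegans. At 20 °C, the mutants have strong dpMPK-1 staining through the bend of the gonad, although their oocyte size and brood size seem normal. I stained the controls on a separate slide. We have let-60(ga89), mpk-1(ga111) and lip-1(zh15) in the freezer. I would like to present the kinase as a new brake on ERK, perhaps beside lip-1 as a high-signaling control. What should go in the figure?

Build the figure around crosses to both let-60(ga89) and mpk-1(ga111), and let them decide whether the kinase is a brake. A bright bend with normal oocytes also occurs in rskn-1 mutants, which behave as though signaling for oocyte growth is reduced. That precedent has thin support, so use it to anticipate a possible direction and measure the size yourself.

1. Start both crosses now. Raise wild type, all three singles and both doubles at 20 and 25 °C, since even a null can depend on temperature.

2. Measure oocytes in age-matched adults. A gene that promotes this output will, when lost, relieve the small oocytes of activated Ras and exaggerate the large oocytes of weak mpk-1. Losing a brake should worsen the former and relieve the latter.

3. Repeat the staining. Prelabel each genotype with a different marker antibody, pool the gonads for dpMPK-1 staining, and image one slide with exposure set on wild type.

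4. Score early pachytene, midpachytene, the loop and proximal oocytes individually, and compare these with the single mutant's morphology. Ras-driven small oocytes are linked to activation in early pachytene. An increase restricted to the loop gives you no reason to expect enhancement.

5. Ask whether your kinase is an ERK substrate. If so, take suppression seriously, because one protein might carry the signal and also supply negative feedback. This explanation remains unproven even for RSKN-1.

6. Check your conclusion by staining for a phosphorylated MPK-1 substrate such as HTP-1. Look also for pachytene nuclei lingering past the loop, which would fit reduced signaling.

Finally, do not rely on lip-1 as a high-signaling control. Labs disagree about whether zh15 staining is low, normal or high. If you include it, give it the same pooled regional staining, measure its oocytes, and test whether weak mpk-1 relieves or worsens any defect.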